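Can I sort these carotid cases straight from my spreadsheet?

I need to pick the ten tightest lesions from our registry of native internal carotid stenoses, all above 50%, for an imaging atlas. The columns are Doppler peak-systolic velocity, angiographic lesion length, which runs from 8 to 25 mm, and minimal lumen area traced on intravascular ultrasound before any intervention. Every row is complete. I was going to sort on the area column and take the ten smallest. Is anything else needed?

Sort on the traced area, smallest first, just as you planned. That column comes from cross-sectional images of the lumen, so it already measures what you want.

Your range of lengths would matter if the areas had been inferred from Doppler. In carotid stenoses of at least 50%, lesions longer than about 7 mm tend to show increasing velocity with length at a fixed area. Anyone working from velocity should then record total length and fit velocity against length divided by area, or long lesions will crowd the top of the ranking. Velocity played no part in your tracings, so that bias has no way in.

The rest is ordinary quality control.

1. Make sure that all areas are in mm² and that no lesion appears twice.

2. Open the pullbacks for the leading candidates and those just outside the top ten. Check that the selected frame is the narrowest and that frames were chosen at a consistent point in the cardiac cycle.

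3. Look for unclear borders, an oblique catheter position or a catheter that fills the lumen, and mark those measurements as uncertain.

4. Ask a second reader to retrace the cases around tenth place. Treat differences smaller than the disagreement between readers as ties.

5. Take the ten smallest, and state in the atlas how area was measured.

Do not demote a short lesion because a longer one with a larger lumen has a faster jet. That pairing can occur with perfectly good measurements.

Reports on the length effect are inconsistent, so check it before mentioning it in a caption. You can do so by seeing whether length divided by area predicts your velocities better than the reciprocal of area alone. Your selection stands either way.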